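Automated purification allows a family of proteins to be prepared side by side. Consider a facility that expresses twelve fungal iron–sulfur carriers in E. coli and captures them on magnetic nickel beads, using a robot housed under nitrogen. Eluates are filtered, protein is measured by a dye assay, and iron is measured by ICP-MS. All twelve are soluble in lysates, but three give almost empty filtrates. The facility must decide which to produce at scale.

Every well shares one atmosphere, and filtration hides any precipitation it causes. Useful carriers may therefore be rejected. Even paralogs diverge: mouse ISCA2 is readily isolated without oxygen, whereas His-tagged ISCA1 may precipitate, although air can leave it soluble and nearly saturated with transferable [2Fe–2S]. Evidence across laboratories is inconsistent, making a local check essential.

Divide each pellet between nitrogen and air runs with common buffers, exempting known oxygen-sensitive clusters from air. Add UV-visible scans and sulfide assays. The scans take priority, because ICP-MS counts iron without revealing whether a cluster has changed type or binding site.

Proteins with differing spectra default to nitrogen. Those with matching spectra go wherever cluster recovery is greater. For dimers binding one [2Fe–2S], recovery is moles of soluble monomer × occupancy / 2, taking occupancy as the lesser of iron and sulfide per monomer. Proteins recovered solely in air require independent cluster identification, such as Mössbauer comparison of induced and uninduced ⁵⁷Fe-labeled cells. Subsequent transfer measurements remain anaerobic for the entire panel.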